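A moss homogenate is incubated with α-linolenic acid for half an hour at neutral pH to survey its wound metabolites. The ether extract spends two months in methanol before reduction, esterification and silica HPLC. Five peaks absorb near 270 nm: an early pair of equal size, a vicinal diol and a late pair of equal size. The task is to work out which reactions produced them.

Most people would first assign all five peaks to reactions in the homogenate, reasoning that any epoxide would hydrolyze within seconds, like leukotriene A4. However, the 15,16-epoxytriene of α-linolenic acid apparently outlasts such an incubation and extraction, so the derivation must include storage.

1. Start with the epoxide, whose mass is 292.
2. Water adds 18, giving diols of mass 310.
3. Surviving epoxide reaches the storage vial, where methanol slowly adds 32, giving 324.
4. Methanol attacks C9 from either face, so two 9-methoxy-16-hydroxy diastereomers form equally. They retain a triene but have only one hydroxyl, so they absorb like the diols and elute earlier.
5. Each product consumes one epoxide. In moles, epoxide formed = hydrolysis diols + methoxy adducts + any epoxide remaining.

Test the early pair by GC/MS as silylated methyl esters, expecting mass 410 against 468 for diols. If confirmed, report them as solvent artifacts.

Survival is inferred from one enzyme system, so check it in moss by splitting a fresh extract between methanol and dry acetonitrile. The pair should grow only in methanol.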